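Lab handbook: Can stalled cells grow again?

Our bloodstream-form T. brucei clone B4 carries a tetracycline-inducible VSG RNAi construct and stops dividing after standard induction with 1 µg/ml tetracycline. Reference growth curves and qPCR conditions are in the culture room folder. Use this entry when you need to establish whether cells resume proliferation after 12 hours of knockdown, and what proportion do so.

Steps 1 to 3 matter most. Our standard dose is hundreds of times more than arrest should need, and traces left after washing could make recoverable cells look permanently blocked.

1. **Use doxycycline, starting at 300 pg/ml.** Although it is more stable and binds the repressor more tightly, this little can be washed out well enough for recovery. Tetracycline needs about 2 ng/ml and is reportedly less reproducible.

2. **Titrate in both directions.** Set up 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml alongside standard induction. Use tetracycline-free serum so that the medium contributes no inducer.

3. **Select the lowest dose matching full induction in every repeat.** You only know it is the minimum if the next dose down falls short. Extend the series if necessary.

4. **Pulse and wash.** Induce at about 3×10^5 cells/ml for 12 hours, pellet, wash in 20 ml of medium and resuspend without inducer. Keep the selection drugs to maintain the constructs. Treat uninduced cells identically to control for handling.

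5. **Plate tenfold dilutions of both cultures immediately.** Cloning efficiency is −ln(fraction of empty wells) divided by cells plated per well. Compare induced with control, because flask counts cannot distinguish a few survivors from general delayed recovery. Be prepared for only a few percent to recover.

6. **Track counts and VSG mRNA for at least three days.** Growth may take about a day to resume and mRNA two or more to normalise, so an early plateau proves little.

7. **Reinduce the regrown culture with 1 µg/ml tetracycline.** It should arrest like the original. Continued growth suggests escape from RNAi.

The starting doses and timings rest on one line and one pulse length. Doxycycline's consistency advantage is unquantified, and washout failure at higher doses is unproven, so compare your repeats and include a washed high-dose flask if you want to check. Titrate afresh for each clone or target.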